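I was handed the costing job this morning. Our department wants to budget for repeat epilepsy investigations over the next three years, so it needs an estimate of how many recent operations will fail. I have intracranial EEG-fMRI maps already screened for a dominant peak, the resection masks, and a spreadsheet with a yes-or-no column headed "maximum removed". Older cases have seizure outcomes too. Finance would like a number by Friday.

Counting every "no" as a failure would probably inflate my budget, since people often do well when the surgeon takes a smaller activation instead. I need to reopen the masks and count probable failures only where the cavity misses all significant clusters. Secondary-cluster removals and partial overlaps get an indeterminate line, costed as a range. Some "yes" cases will fail too. The basis for this is modest and other labs' experience varies, so I'll first check whether separating those groups improves failure predictions in our older cases.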